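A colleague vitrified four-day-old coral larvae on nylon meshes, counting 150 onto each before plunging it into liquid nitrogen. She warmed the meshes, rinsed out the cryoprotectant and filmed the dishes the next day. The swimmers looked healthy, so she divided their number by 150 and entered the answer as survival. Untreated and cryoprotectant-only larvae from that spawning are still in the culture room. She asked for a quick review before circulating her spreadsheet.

The starting count is sound, but the calculation assumes that every swimmer is a whole larva. Vitrified larvae can apparently crack into pieces that look and swim like small, normal larvae, inflating recovery as much as two- to threefold. A piece with a third of the volume is still about 70% as long, so it easily passes inspection.

She should recount the 24-hour films, accepting only normally shaped bodies that swim forward. Most importantly, she should photograph about 100 randomly chosen swimmers, and as many from each control, against a stage micrometer. Each volume is V = (4/3)πb²c, where b and c are half the major and minor axes of a fitted ellipse.

If her swimmers are much smaller than both controls, fragmentation is likely, even with fewer than 150 in a dish, because deaths can hide splitting. She should then relabel the column as swimmer yield, an upper bound on whole-larva survival, and add the treated-to-control median volume ratio. Evidence for this effect is limited, so her own measurements should decide.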